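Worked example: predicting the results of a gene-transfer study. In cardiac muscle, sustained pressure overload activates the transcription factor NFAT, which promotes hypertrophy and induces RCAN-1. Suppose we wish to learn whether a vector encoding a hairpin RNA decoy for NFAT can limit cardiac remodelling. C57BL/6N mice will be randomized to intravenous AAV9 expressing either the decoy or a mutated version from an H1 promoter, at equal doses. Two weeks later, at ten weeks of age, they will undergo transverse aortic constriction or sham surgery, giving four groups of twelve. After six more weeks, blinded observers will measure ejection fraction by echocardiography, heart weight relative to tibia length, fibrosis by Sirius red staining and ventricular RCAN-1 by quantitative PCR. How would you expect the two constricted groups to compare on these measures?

Let's draw the chain first: constriction activates calcineurin, NFAT enters the nucleus, and hypertrophic genes and RCAN-1 are induced. Two weeks gives AAV9 reasonable time to begin expressing in cardiomyocytes, so the decoy should be present when the load arrives.

Now what else differs between our constricted groups? Capsid, dose, promoter and surgery match, so vector inflammation and the burden of hairpin expression should largely cancel. Exposure outside the heart matches too, but its consequences need not. AAV9 reaches liver and skeletal muscle, H1 is broadly active, and only the real decoy would inhibit NFAT there. To change our prediction, that would have to alter cardiac load or systemic health substantially. The band fixes the main load, lymphocytes are poorly transduced, and tibia length is largely set by this age, so our denominator is safe from changes in body mass. The sham pair would expose any large baseline effect. We cannot claim an exclusively cardiac mechanism, but the comparison should hold.

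We should also ask whether an RNA hairpin can occupy a protein that normally binds DNA. Duplex RNA has a different shape, so affinity is not guaranteed by sequence alone. Still, folded RNAs can bind transcription factors, and abundant H1-driven nuclear expression can compensate for weaker binding. We need only partial inhibition, and RCAN-1 gives us a check on it. If RCAN-1 were unchanged, we would suspect poor delivery or binding before doubting NFAT's role.

We therefore expect constricted mice given the decoy to have a higher ejection fraction, lower heart weight relative to tibia length, less Sirius red staining and lower ventricular RCAN-1 than those given the mutant. The RCAN-1 difference should be clearest for the NFAT-responsive isoform 4. Protection will probably be partial, with values between those of shams and constricted controls, because the pressure load and other growth pathways remain.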